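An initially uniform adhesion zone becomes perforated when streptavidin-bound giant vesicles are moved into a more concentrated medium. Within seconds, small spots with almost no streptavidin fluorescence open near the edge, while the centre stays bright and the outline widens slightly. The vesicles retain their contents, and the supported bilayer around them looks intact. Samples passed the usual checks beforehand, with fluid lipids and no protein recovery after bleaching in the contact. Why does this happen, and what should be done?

The spots are most likely water blisters. Solute enters the contact from its edge and draws water out of the vesicle faster than it can drain, lifting the membrane and displacing streptavidin. Deflation also frees membrane, and the outline widens mostly by the blisters' area. Bonds that show no bleaching recovery can still slide aside intact, because stretching drives them far harder than diffusion does. Their crowding probably slows solute and water in the gap, keeping blisters small and peripheral.

- Confirm this with a lipid-channel z-stack. Domes over the spots indicate blisters, whereas tubes or buds indicate excess membrane folding inward. Unchanged total streptavidin signal in the contact supports displacement over breakage.
- To prevent it, match osmolarities during transfer, then ramp over several minutes or use 10 to 20 mOsm steps.
- If a sudden change is essential, hold vesicles by micropipette. Reducing biotin tends to give larger, more widespread blisters.

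Existing images can still give the footprint from its outer boundary, but volumes calculated assuming a flat base will be too high.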